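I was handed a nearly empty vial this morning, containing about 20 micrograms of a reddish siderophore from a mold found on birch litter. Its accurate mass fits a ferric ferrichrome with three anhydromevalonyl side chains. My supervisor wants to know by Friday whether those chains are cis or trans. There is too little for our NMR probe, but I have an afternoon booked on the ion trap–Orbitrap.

I should strip the iron with 8-hydroxyquinoline, starting with a portion, and run MS/MS on the protonated ligand. Fragmenting the complex would waste my booking, because both geometries look much alike with iron bound. Chemical degradation should be unnecessary.

If I see a strong loss of 130.074 Da, an internal hydroxyornithine has left while all three acyl groups stayed, and I will call it trans. If successive 112.052 Da acyl losses dominate, I will call it cis. I must not count a weak 130.063 Da loss as trans, since that is merely acyl plus water.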